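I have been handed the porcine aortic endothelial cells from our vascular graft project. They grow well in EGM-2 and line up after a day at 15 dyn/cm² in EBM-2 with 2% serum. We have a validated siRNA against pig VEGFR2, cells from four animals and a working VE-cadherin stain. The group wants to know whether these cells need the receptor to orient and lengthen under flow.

The usual approach would be to run the knockdown in our existing medium, but a negative result would settle little. HUVECs depleted of VEGFR2 align and elongate normally in EBM-2 with 2% serum, whereas both responses are impaired in M199, with or without growth supplements. That has not been established for pig aortic cells, so I need to check it myself.

I will split each animal's cells four ways, with control or VEGFR2 siRNA in either EBM-2 or M199. Every channel gets 2% serum, four hours in its assigned medium and then 24 hours at 15 dyn/cm². I will add Tie-2 knockdown as a provisional positive control, since HUVECs need Tie-2 in both media. A phospho-VEGFR2 blot is no shortcut, because shear can activate the receptor where it is dispensable.

For each channel, I will fit ellipses to over 500 outlines across at least five fields, recording major axis divided by minor axis and separate parallel and perpendicular fractions. The deciding test is the interaction between medium and knockdown. If the knockdown effect differs between media, I owe the group an answer for each.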